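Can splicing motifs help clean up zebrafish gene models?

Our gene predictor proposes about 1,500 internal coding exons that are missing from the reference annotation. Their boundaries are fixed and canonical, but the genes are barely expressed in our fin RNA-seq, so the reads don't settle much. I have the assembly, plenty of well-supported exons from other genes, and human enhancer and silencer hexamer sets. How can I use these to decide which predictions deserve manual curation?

Ask whether each prediction looks different from the introns immediately around it. Simply totaling its motifs mixes up exon identity with regional composition. A false prediction in an enhancer-rich stretch will look excellent, while a true exon in a silencer-rich stretch may look poor despite having far fewer silencers than its neighbors. In humans, allowing for the surroundings helps considerably for silencers and modestly for enhancers.

Here is the procedure.

1. Orient everything in the direction of transcription. Set aside exons below 46 nt and those beside introns below 126 nt for separate review. Zebrafish has many short introns, so check this early.
2. Remove the outermost 3 nt at both exon ends.
3. Step 20 nt back from the exon's start and take the preceding 100 nt. Step 6 nt past its end and take the next 100. The gaps keep splice signals out of your baseline.
4. Match the enhancer set against each of the three pieces without joining them. A nucleotide is either covered or uncovered, however many hexamers hit it.
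5. Let De be covered exon positions divided by trimmed length, and Di be covered flank positions divided by 200.
6. Report (De − Di) / max(De, Di), with zero for no coverage anywhere. Repeat with the silencers.

Both scores lie between −1 and 1. Curate first the predictions that are clearly positive for enhancers and clearly negative for silencers.

The support for this comes from human coding exons, mostly ancient ones, so test the transfer to fish. Score your trusted exons along with repeat-free intronic segments that have good splice sites but no evidence of splicing. The latter should center near zero. Pick thresholds by cross-validation and compare held-out ROC curves with those for exon density alone. Expect useful but imperfect separation, and don't delete a model solely for weak contrast, which is common in young exons.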